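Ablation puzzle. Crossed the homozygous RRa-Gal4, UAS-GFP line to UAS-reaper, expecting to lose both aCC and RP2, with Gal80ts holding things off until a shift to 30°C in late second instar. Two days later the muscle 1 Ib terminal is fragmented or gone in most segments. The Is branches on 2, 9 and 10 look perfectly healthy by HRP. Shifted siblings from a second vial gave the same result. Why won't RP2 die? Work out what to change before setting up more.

Most likely RP2 gets too little reaper because your cross leaves one copy of RRa-Gal4. By third instar, one copy may target essentially only aCC, with RP2 needing two. Losing the aCC terminal shows that the shift works.

This dosage effect varies between labs, so first compare GFP in RP2 somata and those Is branches in shifted one-copy and two-copy controls lacking reaper. Also stain your ablation cords for GFP and Dcp-1. Weak or absent GFP in one-copy RP2s points to the driver, so use two copies or try a Is driver such as R27E09, which also hits the ventral Is neuron. Bright, intact RP2s mean reaper is insufficient, so use UAS-hid plus reaper. Dying somata with intact terminals mean clearance is lagging, so allow longer.

For the next pilot, I would bring RRa in from both parents, building it into the reaper stock with Gal80ts, and keep unshifted siblings at 18°C. If RP2 still survives, add hid and shift a day earlier.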